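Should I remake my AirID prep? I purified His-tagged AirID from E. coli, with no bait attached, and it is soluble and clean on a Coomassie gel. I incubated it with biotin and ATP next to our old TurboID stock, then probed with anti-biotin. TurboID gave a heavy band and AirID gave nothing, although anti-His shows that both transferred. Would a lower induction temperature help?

Keep the prep, because a perfectly good batch would give that blot. TurboID was evolved by selection for self-labelling, whereas unfused AirID does not detectably label itself even when active. Nobody has settled why. The evidence is limited, so more biotin or more sensitive detection might reveal a trace.

Give it something else to label. Set up two tubes containing biotin, ATP and an AviTag protein that runs well clear of AirID, which is about 35 kDa plus tags. Add enzyme to one tube only, blot both and look at the substrate's position. Signal above the no-enzyme lane means your ligase works. Don't rely on TurboID as the positive control here, since it can fail on this substrate.

That proves catalysis only, as ordinary BirA passes too. For proximity labelling, mix AirID–p53 with MDM2 for an hour at 26 °C, then label for three hours with 500 nM biotin and ATP present. Look for MDM2 labelling above free-AirID and non-binder controls. The fusion itself may also light up.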